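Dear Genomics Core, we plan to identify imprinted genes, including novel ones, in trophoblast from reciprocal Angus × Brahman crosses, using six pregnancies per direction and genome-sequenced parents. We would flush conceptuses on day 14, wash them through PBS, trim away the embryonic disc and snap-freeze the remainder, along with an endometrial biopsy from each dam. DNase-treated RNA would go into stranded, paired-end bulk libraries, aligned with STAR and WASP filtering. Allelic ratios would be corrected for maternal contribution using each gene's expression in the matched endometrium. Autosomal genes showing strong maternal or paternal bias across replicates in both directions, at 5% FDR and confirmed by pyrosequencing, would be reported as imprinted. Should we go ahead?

Maternal RNA is the main potential source of false imprinting here, because it mimics maternal expression in both cross directions and would also be reproduced by pyrosequencing. In an attached placenta, an endometrial reference could miss contributions from maternal blood or locally specialised cells. At day 14, however, the bovine conceptus is still free in the uterine lumen, with attachment beginning roughly five days later. Flushing and washing should therefore leave very little maternal material.

For the same reason, an imperfect match between the biopsy and any adhering cells is unlikely to matter much. A correction proportional to the maternal contribution should be small, with little risk of erasing true maternal bias, and the endometrium identifies the abundant transcripts most vulnerable to trace carryover. Residual oocyte RNA is also unlikely to mislead you, since the embryonic genome activates around the eight- to sixteen-cell stage and extensive growth and turnover follow.

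Breed differences could produce allelic imbalance through regulatory variants or preferential mapping to a taurine reference. Those effects follow the breed of the allele, whereas imprinting follows the parent, so the reciprocal crosses separate them. Parental genomes and WASP further limit assignment and mapping errors, while DNase treatment and stranded libraries address genomic DNA and overlapping antisense transcripts. Random monoallelic expression should largely average out in bulk tissue.

Trimming the disc leaves some extraembryonic endoderm beneath the trophectoderm, as is usual for trophoblast preparations at this stage. This could dilute a lineage-specific imprint but is unlikely to create a false one. Genes that lack informative variants or become imprinted later will be missed, which does not weaken your positive calls.

Please go ahead as planned. I am fairly confident that genes meeting your criteria would carry a low risk of being artefacts and can be reported as imprinted in day 14 trophoblast.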